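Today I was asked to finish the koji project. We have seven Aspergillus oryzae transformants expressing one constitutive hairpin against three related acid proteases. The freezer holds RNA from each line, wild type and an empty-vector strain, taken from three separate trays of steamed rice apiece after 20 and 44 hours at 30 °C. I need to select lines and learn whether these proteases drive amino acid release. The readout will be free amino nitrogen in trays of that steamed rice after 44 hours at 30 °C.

Can I select from the RNA we already have? That depends on where the mold will be growing when I score it. With one hairpin covering a family, genes that look silenced in culture can escape in a host, sometimes rising beyond wild type. If these lines were headed into living plants, I would need RNA from those plants first.

But the RNA came from steamed rice at 30 °C, and so will the amino nitrogen readings. The harvests cover early growth and the endpoint. The ordinary screen is sufficient, and I will proceed with the frozen samples.

1. I will confirm that wild type expresses each protease at one or both harvests, so that there is something to knock down.
2. I will run RT-qPCR separately for the three targets and their untargeted paralogs in all lines and controls. Primers will sit outside the hairpin fragments so that they cannot count the construct's own transcript.
3. I will check that the fungal references are stable and that amplification efficiencies are close to 100%.
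4. For each tray, I will calculate ΔCq as target Cq minus mean reference Cq. Subtracting the mean wild-type ΔCq for that harvest gives ΔΔCq, and relative expression is 2^(−ΔΔCq). A ΔΔCq of 2 would mean that a quarter remains.
5. I will compare lines one gene at a time, noting which transcripts are most abundant, and keep about three independent lines with all targets reduced and normal growth. If one protease is untouched in every line, I will redesign the hairpin or limit the conclusion to the other two.
6. In the final trays, I will measure amino nitrogen, repeat the transcript assays and test total acid protease activity, which may fall less than the RNA does.

I will credit the proteases with an effect only if the independent lines agree and the empty-vector strain behaves like wild type.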